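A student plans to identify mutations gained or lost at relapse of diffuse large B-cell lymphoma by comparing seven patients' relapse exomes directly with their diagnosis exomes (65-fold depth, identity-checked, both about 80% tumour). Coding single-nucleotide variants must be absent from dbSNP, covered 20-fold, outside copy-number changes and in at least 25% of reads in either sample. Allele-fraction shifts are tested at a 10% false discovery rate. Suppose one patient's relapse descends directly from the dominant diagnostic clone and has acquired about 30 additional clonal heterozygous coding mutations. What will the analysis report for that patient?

At 80% tumour content, a new clonal heterozygous mutation in a diploid region should appear in about 40% of relapse reads, or roughly 26 of 65, against essentially none at diagnosis. That comfortably clears the 25% threshold and the false discovery correction, although a few poorly covered sites may fail.

The missing normal DNA might seem worrying, because rare inherited variants will survive the dbSNP filter. However, they sit near 50% in both samples, so they show no systematic shift. To be scored as gained or lost, they would need a large change in allele balance, and copy-number changes are excluded. Copy-neutral loss of heterozygosity could do this locally, but would produce a recognisable block of shifted variants, and nothing here suggests it. The missing normal mainly prevents you from classifying shared variants as somatic or inherited.

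Expect the analysis to report most of the 30 mutations as gained, roughly the mid-twenties depending on coverage and how much of the exome is excluded, with essentially none lost. Mutations of the dominant diagnostic clone will remain near 40% in both samples. An occasional false call is possible, but the pattern will correctly indicate direct descent with added mutations.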